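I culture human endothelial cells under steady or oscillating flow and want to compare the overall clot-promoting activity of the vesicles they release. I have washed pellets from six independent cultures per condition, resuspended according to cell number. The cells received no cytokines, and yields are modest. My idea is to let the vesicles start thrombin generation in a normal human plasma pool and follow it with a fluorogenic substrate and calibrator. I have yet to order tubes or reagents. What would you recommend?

Order inhibitory antibodies to human tissue factor pathway inhibitor (TFPI) first. Your vesicles may well be feeble triggers, and in ordinary plasma TFPI can leave their curves delayed, inconsistent and incomplete. You would lose the area under the curve and overestimate the peak in the least active cultures. TFPI also restrains factor Xa and early prothrombinase, which may be why blocking it helps even when tissue factor is undetectable.

Order citrate tubes with low contact activation too, for example Sarstedt Monovette 0.106 M, so that the sensitized plasma stays quiet without vesicles. Corn trypsin inhibitor is no substitute, because it removes part of the activity you want to measure.

To make the pool, reject the first tube of each draw and spin the rest at room temperature at 2,000 g for 15 minutes. Merge the plasmas, repeat the spin and keep aliquots at −80°C.

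Just before each assay, treat thawed plasma with the antibodies at 37°C for 15 minutes, trying 100 µg/mL first. Put 70 µL in each well with 10 µL vesicles and 20 µL of 0.5% albumin in Tris-buffered saline, working in duplicate. Keep extra phospholipid out, or it may conceal the effect of flow. Calibrate in equally treated plasma. Allow 10 minutes for warming, dispense calcium and substrate, and follow the reaction for 90 minutes.

Support for this procedure is slim and comes from blood-derived vesicles, so try it on your weakest preparation first. Adjust the antibody dose until that curve finishes while treated buffer blanks stay flat. Also test unused medium taken through your isolation, since serum can contribute vesicles.

Use peak thrombin as the main comparison. To examine tissue factor dependence, preincubate vesicles with an antibody that blocks tissue factor and look for a longer lag, alongside a known positive control. This setup cannot tell you whether flow changes regulation by TFPI, since you have disabled it.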